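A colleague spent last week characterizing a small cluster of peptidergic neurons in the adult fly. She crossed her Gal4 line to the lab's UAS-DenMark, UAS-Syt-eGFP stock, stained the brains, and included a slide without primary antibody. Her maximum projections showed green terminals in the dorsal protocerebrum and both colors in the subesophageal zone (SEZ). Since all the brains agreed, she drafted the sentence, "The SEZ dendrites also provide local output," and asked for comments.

The combined DenMark and Syt-eGFP reporter can produce green SEZ staining with unrelated drivers, which points to expression that does not need Gal4. Such staining can make a dendritic arbor look mixed. Agreement among her brains cannot exclude it, because all carry that reporter, and a sparser driver would not help. Her slide without primary antibody tests the secondary antibody but cannot reveal unwanted GFP expression.

She should withhold the sentence and do the following.

1. Most importantly, cross the same stock to flies without Gal4. Stain and image those progeny together with experimental brains, using identical settings.
2. Examine any images of unrelated drivers crossed to this stock. A recurring green SEZ pattern is suspected background.
3. Map the cells separately with a membrane marker, ideally in single-cell clones. Check whether puncta follow the branches in single optical sections, because projections superimpose unrelated fibers.
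4. Count only puncta on those branches that are absent from, or clearly stronger than, the matching location in controls. Set the threshold from variation among control brains, and treat the protocerebrum the same way.
5. If doubt remains, use tagged Bruchpilot-short, again with a driverless control.

For now she can write, "Labeling suggests input in the SEZ and output in the protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly." If the controls reproduce the pattern, her legend should identify it as background. That would leave local output unproven rather than excluded. Real terminals can lie amid the background, so she should not erase the region from her analysis.

The warning itself rests on thin, qualitative evidence, and the artifact's cause, strength and presence in other insertions are unknown. If her controls are blank in the SEZ, it does not apply.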